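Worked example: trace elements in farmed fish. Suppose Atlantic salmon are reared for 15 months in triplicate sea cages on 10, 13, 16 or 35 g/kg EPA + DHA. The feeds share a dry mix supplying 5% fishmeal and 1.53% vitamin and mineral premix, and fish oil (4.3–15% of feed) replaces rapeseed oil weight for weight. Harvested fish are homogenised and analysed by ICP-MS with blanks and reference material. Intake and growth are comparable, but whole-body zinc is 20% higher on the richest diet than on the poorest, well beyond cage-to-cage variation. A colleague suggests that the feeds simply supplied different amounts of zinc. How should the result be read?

The result should be read as greater zinc retention on the diet rich in fish oil, because the feeds supplied practically the same amount of zinc.

The colleague's explanation would be persuasive if EPA and DHA had been raised by adding fishmeal, which is rich in minerals. Here, however, the zinc comes from the premix, fishmeal and other dry ingredients, which all the diets share. Only the oil changes, and oils carry very little zinc.

The exchange involves about 11% of the feed. Even if fish oil held a generous 5 mg/kg more zinc than rapeseed oil, it would add only about 0.5 mg per kg of feed. Salmon feed typically contains roughly 100–200 mg/kg, so supply would rise by about half a percent at most, far too little to explain 20% more in the fish. Comparable intake and growth also mean that the fish neither ate more zinc nor spread it through less tissue.

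Replacing rapeseed oil with fish oil rich in EPA and DHA therefore led the salmon to keep more of the zinc they ate.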